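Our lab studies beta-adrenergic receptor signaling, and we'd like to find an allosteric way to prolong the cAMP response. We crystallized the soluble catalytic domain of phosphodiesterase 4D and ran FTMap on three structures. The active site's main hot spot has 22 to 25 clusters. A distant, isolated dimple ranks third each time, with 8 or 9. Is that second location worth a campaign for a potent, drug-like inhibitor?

On this evidence, I would give it low priority. Use the standard FTMap criterion, under which a druggable site needs a main hot spot of at least 16 probe clusters.

That criterion becomes misleading when you map allosteric pockets within a GPCR's helical bundle or on its intracellular face. There, good sites often score lower, and rank within the structure is the better guide. Although your pathway begins at a GPCR, the protein you mapped is a soluble enzyme domain, the kind of target the criterion was developed for.

Confirm that the inputs had complete side chains and that ligands and waters were removed. Then compare each site's strongest hot spot with 16, and look for nearby secondary spots that one molecule could also reach. Your active site clears the count comfortably. The dimple reaches about half of it in every structure and has no neighbors, so coming third does not rescue it.

I would reconsider if a new conformation opened the dimple into a stronger site, or if fragments bound there experimentally.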